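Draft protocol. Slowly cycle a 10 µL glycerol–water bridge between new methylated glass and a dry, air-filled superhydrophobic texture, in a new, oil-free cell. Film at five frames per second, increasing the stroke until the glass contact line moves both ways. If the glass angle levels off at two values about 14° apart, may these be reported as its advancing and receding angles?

Comments. A repellent texture facing a plain solid raises the question of whether anything passes between them. With an oil-infused texture, oil reaches the glass and probably forms a pinning ridge. The angle range roughly doubles, the plateaus disappear, and the infused end does the sliding.

That requires a supply of mobile lubricant. This texture holds only air and the cell has no oil, so the ordinary interpretation stands.

1. Measure the glass angle and contact radius through each cycle.
2. Average the plateau where the radius grows to obtain the advancing angle.
3. Average the plateau where it shrinks to obtain the receding angle, and report their difference as the hysteresis.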